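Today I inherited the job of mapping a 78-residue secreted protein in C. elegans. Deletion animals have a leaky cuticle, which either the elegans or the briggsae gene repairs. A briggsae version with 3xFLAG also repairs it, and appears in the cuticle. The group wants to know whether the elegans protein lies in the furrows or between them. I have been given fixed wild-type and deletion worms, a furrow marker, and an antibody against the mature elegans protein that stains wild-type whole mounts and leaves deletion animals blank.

Does anything here depend on that FLAG construct? It would if I were copying its design onto the elegans protein. Two small proteins can replace each other and still respond very differently to added residues, and a fusion that has lost all activity may nevertheless arrive in the cuticle. I would then need to show rescue with the new fusion before trusting its pattern.

But my samples are wild-type worms, and the antibody detects their own unmodified protein after fixation. Nothing was attached while the protein folded, travelled or did its job. There is no fusion to validate, so ordinary immunofluorescence is the right approach.

I will stain wild-type and deletion animals of the same stage together, include the furrow marker, and collect confocal stacks at identical settings. The deletion animals will define background, and singly labelled samples will reveal any bleed-through. Then I will draw intensity profiles along the body axis and measure where the antibody peaks fall relative to the furrows. I will summarize by animal, repeat on independent batches and report the pattern as that of the native protein.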